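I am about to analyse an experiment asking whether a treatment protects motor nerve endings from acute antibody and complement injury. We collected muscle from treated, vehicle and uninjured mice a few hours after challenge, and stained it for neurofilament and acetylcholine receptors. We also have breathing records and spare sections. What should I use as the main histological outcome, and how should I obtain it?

Use the percentage of terminals in each mouse that retain continuous, well-defined neurofilament branches. This early, an injured cytoskeleton may have broken apart without being cleared. Its remains still stain, so measuring signal or tallying positive endplates can make your vehicle group look as healthy as a protected one.

Begin with a pilot of injured and uninjured tissue, and settle your criteria before comparing treatments. This matters because support for the approach is narrow, and some antibodies mostly clear the stain, in which case signal measurement works.

Next, have someone conceal the group labels. Pick 100 or more endplates per mouse from the receptor channel, then call each terminal normal, fragmented or absent, checking gaps across optical sections. Even brilliant puncta filling an endplate count as injured. Divide the normal count by the total, multiply by 100 and analyse one value per mouse, showing the other categories alongside.

Finally, verify that uninjured terminals are nearly all normal and that another blinded scorer concurs. Use the spare sections to confirm comparable antibody binding, and relate your scores to C3c, membrane attack complex and breathing.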